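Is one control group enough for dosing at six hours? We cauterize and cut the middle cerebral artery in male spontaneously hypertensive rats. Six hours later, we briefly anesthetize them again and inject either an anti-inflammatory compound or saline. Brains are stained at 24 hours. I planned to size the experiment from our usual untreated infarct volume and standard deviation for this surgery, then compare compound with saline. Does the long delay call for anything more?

Your saline group is the right control, and your usual figures are a sensible starting point.

A six-hour delay matters when the artery reopens at that time. In hypertensive rats, such late reflow can produce 24-hour infarcts about half again as large as permanent occlusion, even though release at two to four hours merely matches it. Findings differ between laboratories, so anyone reopening that late should check with both permanent and time-matched reopened controls.

You cauterize and cut the vessel, however. Blood cannot return through it, and your six hours is simply a dosing delay. There is no reason to raise the expected volume or add a reopened group.

Randomize to compound or saline, with identical anesthesia and feeding. For 80 percent power at a two-sided 5 percent level, use about 16 × (SD / difference)² + 1 rats per group, taking your own SD and adding spares for exclusions. Collect all brains 24 hours after occlusion, sum (contralateral hemisphere area − surviving ipsilateral area) × slice thickness, and compare the two groups as planned.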